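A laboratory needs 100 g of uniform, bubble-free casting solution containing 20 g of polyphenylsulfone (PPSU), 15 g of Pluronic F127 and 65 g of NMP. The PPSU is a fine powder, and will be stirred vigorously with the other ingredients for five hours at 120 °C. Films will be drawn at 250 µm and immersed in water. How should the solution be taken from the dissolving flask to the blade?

Undissolved polymer is the first thing most people would fear, but five hours of hot, vigorous stirring is ample for a powder.

The harder matter is choosing a temperature at which two dissolved polymers will stay together. Dissolving each does not guarantee that they mix with one another. Some pairs become less compatible on heating, and more additive can push the onset of separation below ambient. A search for a clearing point between hot and room temperature then never crosses the boundary.

With this much F127, the flask will be cloudy throughout such a search. The operator might blame damp reagents or abandon a perfectly usable formulation.

Solutions of 20 wt.% PPSU with 10–15 wt.% F127 have two phases from 20 °C up to about the boiling point of NMP. They mix in the cold, and separate slowly enough afterwards to be cast at room temperature.

Do the remaining hot work first, degassing the closed flask at 60 °C for about 12 hours. Cool it, gently remix any layers, and chill it sealed to about −16 °C, even if it gels. The necessary hold is not established, so start with overnight. Let it return to 20–25 °C without heating, still sealed against condensation. If haze remains, chill for longer. When it is transparent and flows smoothly, cast promptly with glass and blade at room temperature, and do not warm it to thin it.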